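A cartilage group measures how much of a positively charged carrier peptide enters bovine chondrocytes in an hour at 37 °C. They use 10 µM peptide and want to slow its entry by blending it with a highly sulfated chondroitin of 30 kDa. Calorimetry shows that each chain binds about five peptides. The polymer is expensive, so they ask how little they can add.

Start from what the cell lysate contains:

Uptake = entry of free peptide + entry of complexed peptide.

Setting the second term to zero predicts that any polymer helps. However, scarce long chains can gather peptide into large aggregates that cells appear to endocytose readily, and the total can then climb severalfold.

To find where chains are scarce, let P be peptide in µM, c polymer in µg/mL and M its mass in kDa. Chains number c/M, so peptides per chain are R = PM/c. With n sites per chain, peptide exceeds sites when c < PM/n, here 60 µg/mL. A threefold surplus of sites, the starting point for blocking, requires 180 µg/mL.

This algebra contains no entry rates, so it cannot give the direction. Low doses sometimes inhibit, and the limited evidence varies between laboratories. Measure uptake at 0, 10, 30, 60, 180 and 360 µg/mL before choosing.

If aggregate endocytosis causes a rise, three predictions follow. Light scattering will detect particles in unfiltered mixtures. At 4 °C, that dose will lower uptake relative to cold peptide alone. Short, nonaggregating fragments will give no rise.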